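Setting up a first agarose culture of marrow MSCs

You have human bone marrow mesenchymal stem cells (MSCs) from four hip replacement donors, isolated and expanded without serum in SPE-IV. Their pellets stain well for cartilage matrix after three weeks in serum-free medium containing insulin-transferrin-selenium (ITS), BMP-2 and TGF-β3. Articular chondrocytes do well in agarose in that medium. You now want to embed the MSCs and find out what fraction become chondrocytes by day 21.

Keep 5% SPE-IV in the medium throughout induction. With pellet medium alone, these MSCs can die in agarose by day 10. Pellets and embedded chondrocytes survive without the supplement, so neither control will warn you. Lost cell contact and anchorage may be responsible, but the mechanism and the protective ingredient are unknown. Do not assume that albumin-containing ITS+ is a substitute.

1. Make up high-glucose DMEM with 5% SPE-IV, 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. This mixture still permits differentiation.
2. Cast first-passage cells at 9 million/mL in 2% low-melting agarose. Place 100 µL disks in 24-well plates, and assign a few to medium without SPE-IV.
3. Feed daily for three days, then every two to four days until day 21.
4. Near day 10, compare live/dead staining of undigested disks from both media. The benefit rests on one laboratory's staining at a single dose, so this check matters. With another expansion medium, titrate around 5% and assess both survival and differentiation.
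5. On day 21, digest each disk in 500 µL of 100 U/mL agarase for one hour at 37°C.
6. Apply a fixable viability dye and stain surface integrin α10. Fix, permeabilize and stain for cartilage-specific procollagen IIB, then measure the IIB-positive fraction of live cells by flow cytometry.

About half the released cells may be dead, possibly from the release itself, so judge culture survival only in intact gels. Integrin α10 alone undercounts conversion, while total type II collagen includes the nonchondrogenic IIA form. Collagen may still be entirely intracellular at day 21, so missing matrix does not establish failure. Other hydrogels, other MSC sources and long-term matrix production need their own validation.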